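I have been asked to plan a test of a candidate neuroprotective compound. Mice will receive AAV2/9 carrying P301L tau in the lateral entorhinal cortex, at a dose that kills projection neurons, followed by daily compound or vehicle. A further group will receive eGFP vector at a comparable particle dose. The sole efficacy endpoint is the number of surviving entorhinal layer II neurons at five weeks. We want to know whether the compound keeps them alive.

Toxic tau in this pathway makes me stop and think about controls. When the projection degenerates, a co-injected reporter turns up in scattered dentate granule cells, although reporter alone stays in the pathway. That is probably vector escaping from dying terminals, with uptake of leaked protein the other possibility. Anyone reading granule cell labeling as propagation therefore needs a group given both vectors together.

Am I reading granule cell labeling at all? No. My endpoint is the survival of neurons at the injection site. However tau might come to be in the dentate gyrus, it does not enter that count. Compound against vehicle answers the question, and a co-injection group would add nothing to the answer.

So here is what I need to do.

1. I will randomize the mice and use one tau vector lot, dose and set of coordinates for both treatment arms, so that they face the same insult.
2. I will keep the eGFP-only group and compare its injected and uninjected sides. It is the right test of whether surgery and vector damage the pathway, since that has nothing to do with how spread occurs.
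3. I will check tau expression in both arms, using a few extra mice taken before substantial cell loss. A compound that merely lowered expression could otherwise pass as protective.
4. At five weeks I will count layer II neurons by stereology on coded slides, using a neuronal marker so that the count does not depend on tau staining.
5. I will compare compound with vehicle, treating each mouse as one observation, and give the difference with its confidence interval.

If more neurons survive with the compound at comparable tau expression, I will report that it protects the source neurons. I am going ahead with the three groups as proposed.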